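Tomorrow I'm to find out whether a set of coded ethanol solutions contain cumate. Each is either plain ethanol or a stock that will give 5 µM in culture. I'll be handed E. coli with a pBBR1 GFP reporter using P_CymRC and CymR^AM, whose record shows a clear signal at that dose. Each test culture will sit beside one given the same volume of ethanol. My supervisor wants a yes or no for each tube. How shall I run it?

The call is simply yes or no at a low dose, against matched ethanol. This repressor's extra leak and compressed range would matter if I needed a dark baseline or graded output. Here the leak appears in both cultures, and a strong response to little cumate is just what I want. I'll keep the evolved circuit. After 24 hours in LB at 37°C, I'll divide blank-corrected fluorescence by blank-corrected OD600 and report yes for every tube whose culture is clearly brighter than its ethanol partner.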